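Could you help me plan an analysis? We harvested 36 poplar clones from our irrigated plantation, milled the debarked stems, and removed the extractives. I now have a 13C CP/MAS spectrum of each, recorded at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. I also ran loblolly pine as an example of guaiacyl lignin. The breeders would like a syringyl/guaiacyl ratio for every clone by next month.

Get the ratios by constrained peak fitting. Subtracting the pine would order your clones roughly correctly, but expect it to halve S/G and compress the differences. Pine's own 153 ppm shoulder probably takes real syringyl signal with it.

1. Place an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm, adding any overlapping neighbors. Start with pseudo-Voigt lines that are 90% Gaussian.
2. Fit one typical clone, allowing about 0.1 ppm of movement and small adjustments to widths and shapes.
3. Lock positions, widths and shapes, and fit all 36 spectra with only amplitudes free. This keeps the clones comparable.
4. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)].
5. Repeat from about seven starting conditions, spanning 90% to 10% Gaussian. Report the mean and standard deviation, which reflects fitting sensitivity rather than accuracy.

Success varies between laboratories, so inspect the residuals of your extreme clones and run HSQC on several before sending the numbers. Agreement is supportive, although HSQC is itself semi-quantitative.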